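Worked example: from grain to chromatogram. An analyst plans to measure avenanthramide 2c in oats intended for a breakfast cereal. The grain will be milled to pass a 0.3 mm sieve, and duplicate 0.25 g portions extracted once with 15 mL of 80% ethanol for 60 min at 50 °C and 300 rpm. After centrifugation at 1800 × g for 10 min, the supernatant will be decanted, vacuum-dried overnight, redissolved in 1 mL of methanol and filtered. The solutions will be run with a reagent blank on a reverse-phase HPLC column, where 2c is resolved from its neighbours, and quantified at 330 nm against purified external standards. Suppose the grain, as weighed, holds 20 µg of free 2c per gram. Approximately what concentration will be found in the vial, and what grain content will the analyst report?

The pellet is extracted only once, whereas many procedures pool two or three extractions. Some 2c will therefore stay behind, and the question is how much.

One loss is the liquid trapped in the pellet. A 0.25 g portion of flour might retain roughly 0.3 to 0.5 mL after decanting. Out of 15 mL, that is about 2 to 3% of the dissolved compound. The other possible loss is material that never dissolves, but free 2c is readily soluble in 80% ethanol at these trace levels, and an hour of warm agitation gives it ample time to leave particles smaller than 0.3 mm. Repeated extraction matters most when solvent is scarce. At 60 mL per gram, a second round would recover only a few percent more, comparable to ordinary variation between duplicates.

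The calculation can thus proceed directly. Each portion contains 0.25 g × 20 µg/g = 5 µg of 2c. Drying the extract and redissolving it in 1 mL gives about 5 µg/mL in the vial. The 15 mL extraction volume does not enter the calculation, because that solvent has been evaporated.

Working back from the standard curve, the grain content is 5 µg/mL × 1 mL ÷ 0.25 g. The analyst will report **about 20 µg/g, or 20 mg/kg, as weighed**, with individual results perhaps a few percent lower.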